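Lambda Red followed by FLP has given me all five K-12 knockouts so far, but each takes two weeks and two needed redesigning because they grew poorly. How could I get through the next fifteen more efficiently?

I'd use the Keio collection, which covers most nonessential K-12 genes. Move each kanamycin-marked deletion into your background by P1 transduction, selecting on 25 to 50 µg/ml kanamycin with 5 mM citrate. Restreak twice to clear phage, then check both junctions and loss of the gene by PCR. All fifteen can run together in two or three weeks.

First, check essentiality and growth data in EcoCyc, and look for overlapping or downstream genes. Use inducible CRISPRi for targets likely to be essential or very sick, remembering that it also silences the downstream operon.

Skip FLP unless polarity matters or you need the marker again. For anything requiring a custom deletion, order all the primers together and use one large batch of Red-induced competent cells.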